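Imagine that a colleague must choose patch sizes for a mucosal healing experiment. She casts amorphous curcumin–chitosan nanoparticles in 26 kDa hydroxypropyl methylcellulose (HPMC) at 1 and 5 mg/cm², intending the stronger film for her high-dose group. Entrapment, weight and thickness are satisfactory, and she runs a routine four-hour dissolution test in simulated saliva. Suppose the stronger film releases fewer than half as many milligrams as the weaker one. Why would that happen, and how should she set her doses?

Her result fits the known behavior of this formulation. At 5 mg/cm² it releases only a few percent of its curcumin in this test, and the absolute mass can fall below that from a lightly loaded film. Entrapment, weight and thickness do not reveal the failure. If she assigned groups by drug content, her high-dose group could receive the film that releases less.

The reason is not established. Curcumin may dissolve faster than it escapes the gel and precipitate inside. It may instead leave the film, precipitate in saturated medium and be filtered out before assay. Her readings cannot separate these possibilities, but a remedy for these particles is known. She should proceed as follows.

1. Set aside dose estimates drawn from the weaker film, including the assumption that the stronger one releases at least as much.

2. Give small changes low priority. Replacing glycerol with 5% w/w propylene glycol does not restore release. Polyvinyl alcohol or alginate at one-tenth of the HPMC mass helps at low loading, but fails at high loading and reduces entrapment.

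3. Replace the 5% w/v HPMC with 15% w/v hydroxypropyl starch, pregelatinized at 80 °C, with 5% w/w glycerol. Cast at a liquid height of 4 mm and dry at 60 °C for 3 hours. This raises four-hour release to most of the dose, with similar entrapment. Faster disintegration may be why, but polymer chemistry and content also differ, so she should not choose another matrix on disintegration time alone.

4. Check content uniformity and storage stability. The starch film is thicker, narrowly misses the uniformity limit and shows some crystallization in accelerated storage.

5. Measure release at both intended loadings side by side, recording mass and percentage.

6. Calculate each patch area as the desired released mass divided by the measured release per square centimeter at that loading. This describes release in the test, and does not establish tissue uptake.

She should use starch for both groups and fix the patch sizes only after those measurements.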